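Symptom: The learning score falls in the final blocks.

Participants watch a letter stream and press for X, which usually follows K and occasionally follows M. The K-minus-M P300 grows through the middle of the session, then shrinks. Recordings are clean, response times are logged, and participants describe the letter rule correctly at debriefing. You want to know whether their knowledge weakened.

Compare trials at equal speed, then at equal cue, before inferring forgetting. People may remember K's meaning yet stop preparing, which can shrink the average.

Within each person and phase, calculate K-minus-M amplitude for pairs matched on response time to 5, 10 and 15 ms. Also calculate fastest-third minus slowest-third amplitude for K alone. If matching abolishes the enhancement and the speed split restores it, treat the score as cue use and test memory by forced choice. This pattern has not appeared in every laboratory, so confirm it locally.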